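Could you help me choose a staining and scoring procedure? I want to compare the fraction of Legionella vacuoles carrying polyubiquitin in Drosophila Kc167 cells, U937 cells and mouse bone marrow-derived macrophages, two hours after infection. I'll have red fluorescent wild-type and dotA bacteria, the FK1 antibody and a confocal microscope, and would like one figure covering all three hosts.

You will be looking for a local concentration of something that is also spread through the rest of the cell. Such a patch gets harder to see as the diffuse pool gets brighter, even when the patch itself is unchanged. Since FK1 stains cytosolic polyubiquitin too, a host with bright cytosol could lose its rings from view and be wrongly labelled a poor recruiter.

That may not happen in your hands. The mouse macrophages and U937 cells can usually be scored intact, with around 55–80% of wild-type vacuoles positive. Reports of masking in U937 conflict, and the evidence for it in Kc167 is very thin.

So begin by fixing, permeabilizing and staining intact cells, with both strains in every host. Keep the imaging settings identical and below saturation. If wild type clearly differs from dotA in all three, you have your method.

If cytosolic staining drowns the wild-type signal in any host, isolate vacuoles from all three. Break the cells gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide, following breakage under the microscope. Clear the nuclei at low speed, spin the supernatant onto coated coverslips, then fix and stain. Find vacuoles with a membrane marker and score at least 100 per replicate against a dotA threshold. These handling choices aren't a validated protocol, so confirm that the mouse cells score similarly before and after isolation and that dotA stays negative.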